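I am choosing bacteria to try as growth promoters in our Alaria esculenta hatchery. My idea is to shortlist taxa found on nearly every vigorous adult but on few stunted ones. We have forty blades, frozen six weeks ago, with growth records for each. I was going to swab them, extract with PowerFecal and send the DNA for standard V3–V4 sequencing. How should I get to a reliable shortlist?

Change the sample preparation first, because your shortlist depends on believable absences. Swabs injure the kelp surface, and the released chloroplast genes crowd bacteria out of the reads. PowerFecal, which uses beads, can add to this and make replicates less consistent.

Cut 1.5–5 g from each thawed blade, avoiding the growth zone. Immerse it in sterile phosphate-buffered saline with 1% BFR Peroxyvir, an enzyme and detergent blend, and shake at 25 °C for two hours at 180 rpm. Discard whatever settles in 15 minutes at 300 × g. Centrifuge the remainder at 4 °C for 10 minutes at 10,000 × g and keep that pellet.

Try QIAamp Fast DNA Stool for extraction. A barely measurable yield is acceptable if it amplifies undiluted, because getting rid of kelp inhibitors matters more. Include reagent blanks so contaminants do not become candidates.

Evidence across species is limited, so pilot three pieces of one blade. Check their agreement and chloroplast fraction, f, and divide your target bacterial depth by (1 − f). Then rank taxa by their prevalence difference between groups at equal bacterial depth.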